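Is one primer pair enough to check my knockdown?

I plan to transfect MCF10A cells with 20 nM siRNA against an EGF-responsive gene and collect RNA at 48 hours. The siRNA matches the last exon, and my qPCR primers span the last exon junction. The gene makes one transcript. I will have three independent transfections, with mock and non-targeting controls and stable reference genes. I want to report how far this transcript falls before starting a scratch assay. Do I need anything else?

The usual check is to measure only the targeted transcript, and its weakness is that it cannot see any other isoforms of the gene. That matters when an siRNA matches one isoform out of several. In cultured mammary epithelial cells, the others can rise or fall despite lacking the target sequence, usually by less than the target changes. Someone who assumes they stayed put can get the isoform ratio wrong, so a claim about one isoform calls for measuring them all after each siRNA.

Your gene, however, makes one transcript. There is no sibling to shift and no ratio to misjudge, and your primer pair already covers the gene's whole mRNA output.

Run three technical replicates for each transfection, normalize to your reference genes, and express the result relative to the non-targeting control. Use the mock wells to see whether the control siRNA itself changes expression. Go ahead with the single assay, and report the fraction of mRNA remaining along with its spread across the three transfections.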